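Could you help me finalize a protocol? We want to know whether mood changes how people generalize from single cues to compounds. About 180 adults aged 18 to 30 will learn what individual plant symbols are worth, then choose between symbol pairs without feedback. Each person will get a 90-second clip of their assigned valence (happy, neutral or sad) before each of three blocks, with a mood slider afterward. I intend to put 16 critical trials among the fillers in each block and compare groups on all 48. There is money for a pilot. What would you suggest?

Change the comparison on all 48 trials to a block-by-block analysis. In young adults doing this task, each clip shifts reported mood again, but the effect on choices gets smaller with every block. Expect a pooled estimate to miss roughly a third to a half of the initial effect, even with excellent slider results.

1. Use the slider to show that the clips change reported mood. Base any claim that the behavioral effect persists on the choices.

2. Code happy, neutral and sad as 1, 0 and −1, and the blocks as 0, 1 and 2. Fit a mixed-effects logistic regression with group, block and their interaction, allowing intercepts and block slopes to vary by participant. The group coefficient estimates the first-block effect, and the interaction estimates its change per block. This step matters most.

3. Plot the group differences in choices for each block, with confidence intervals. Expect the groups to draw closer together.

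4. If you fit a computational model, multiply its mood effect by λ^block, estimate λ and compare the fit with a version in which λ is fixed at 1. Allowing decay improves the fit in this kind of task and costs one parameter per participant.

5. Spend the pilot money on the schedule, because these analyses describe the fading without preventing it. Concentrating critical trials after the first clip is the first thing to try, though it is untested. Compare your 16/16/16 split with, say, 32/8/8, swapping fillers to keep the blocks equally long. Should the fading come from people settling into a rule as they repeat choices, this would gain little.

Preregister the first-block coefficient as your primary result. Use 32/8/8 in the main study if it gives a larger group difference across the critical trials in the pilot, and if it does not, pilot fresh plant symbols in each block next.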